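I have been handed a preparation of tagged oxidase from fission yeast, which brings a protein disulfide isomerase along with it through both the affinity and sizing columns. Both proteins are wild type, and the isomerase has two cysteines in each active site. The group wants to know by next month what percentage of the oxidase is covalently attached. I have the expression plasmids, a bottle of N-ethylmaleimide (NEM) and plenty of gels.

My instinct is to block with NEM and run a nonreducing gel. But the linking cysteine has a resolving neighbor, which may be buried beyond NEM's reach and then cut the bond as SDS unfolds the protein. I could lose most of the linkage, and extra reagent or time would not rescue it.

So I need two other measurements. First I'll get the molar ratio of the partners from a reducing gel, since that does not depend on the bond surviving. Then I'll change each resolving cysteine to alanine, one site at a time, accepting only a complex that migrates like the wild type. That cloning should start today.

Every sample gets 20 mM NEM for 10 minutes at room temperature, then nonreducing SDS buffer and 5 minutes at 95°C. At equal loading, linkage is 1 − (nonreduced oxidase monomer ÷ reduced oxidase monomer).

I'll present the wild-type figure as a minimum, beside the ratio and the mutant figure. The mutant might stabilize a fleeting bond, so I can't call its value the true occupancy.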